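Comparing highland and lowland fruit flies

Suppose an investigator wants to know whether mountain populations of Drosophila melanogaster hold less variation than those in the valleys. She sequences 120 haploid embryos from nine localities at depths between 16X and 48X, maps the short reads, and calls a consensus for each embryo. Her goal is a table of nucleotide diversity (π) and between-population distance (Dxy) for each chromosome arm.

Her most consequential choice is which embryos to include. At low depth, nonreference alleles are more easily missed, so genomes appear too similar. Keeping only positions scored in nearly every embryo seems a natural remedy. Yet polymorphic positions are the likeliest to fail, and every additional embryo offers another opportunity. The depth trend may fade merely because most variation has gone.

She should therefore mask unreliable calls embryo by embryo and compute

distance = differing sites / sites called in both embryos,

with invariant sites in the denominator. She then plots each embryo's depth against its distance from the reference and its mean distance from a fixed panel similarly related to all localities. The depth at which these curves become nearly level is her minimum, and it must be found afresh for each dataset.

Among embryos exceeding it, within-locality averages estimate π and between-locality averages estimate Dxy. A locality without two such embryos receives only a ratio: its π over that of comparably shallow embryos from one well-sampled locality, across matching regions. Before crediting altitude, she checks for residual depth effects and repeats the calculation without inversions or admixed tracts.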